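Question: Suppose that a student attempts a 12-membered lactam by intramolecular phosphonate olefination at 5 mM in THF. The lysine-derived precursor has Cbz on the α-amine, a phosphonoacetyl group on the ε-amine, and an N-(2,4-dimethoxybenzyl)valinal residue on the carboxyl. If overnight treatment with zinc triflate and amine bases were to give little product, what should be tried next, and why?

Model answer: The precursor is heavily substituted immediately beside the site of bond formation. Ring closure needs both a suitable conformation and an open line of attack, and a group that supplies the first can take away the second.

Here dimethoxybenzyl (Dmb) is on the aldehyde residue's own nitrogen. That placement can prevent closure outright, probably for steric reasons, so it is the leading suspect for this valinal substrate, especially if aldehyde remains. Rejecting the olefination itself would be premature.

The student should relocate Dmb to the lysine ε-nitrogen, since simply omitting it typically gives only 20–60%. Nα-Cbz-lysine is first reductively aminated with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight. The secondary amine is then phosphonoacetylated, the acid coupled to unmodified valinol, and the alcohol oxidized. With the original closure conditions, roughly 80–90% is a reasonable expectation.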